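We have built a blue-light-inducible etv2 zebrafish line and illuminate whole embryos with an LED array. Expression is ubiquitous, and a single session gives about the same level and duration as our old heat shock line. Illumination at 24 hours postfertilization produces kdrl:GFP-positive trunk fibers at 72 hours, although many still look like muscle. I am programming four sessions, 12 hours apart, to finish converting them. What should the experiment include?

Run one-session and two-session groups beside the four-session group, and treat one session as your default. Start all at 24 hours and image at 72. Etv2 normally acts transiently, and strong, repeated induction can eliminate even its target's reporter. Since your system matches heat shock expression, expect four sessions to leave almost no ectopic GFP. That prediction extends qualitative heat shock evidence, so check it directly, with equally illuminated siblings lacking inducible etv2.

To improve yield, shift the single session within about 22 to 30 hours, when fast muscle is competent. Measure transcript and protein clearance against GFP onset, because turning off the LEDs does not immediately end exposure.

Score edema and native vessel fluorescence in every group. Follow fading fibers, stain for apoptosis and reimage after longer recovery. Confirm conversion through lineage labeling and perfusion, remembering that maturation needs VEGF signaling.

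Your array also makes it easy to test continuous induction, with and without withdrawal, using early and mature markers. That schedule can work in cultured human cells, though I would expect harm in these embryos.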